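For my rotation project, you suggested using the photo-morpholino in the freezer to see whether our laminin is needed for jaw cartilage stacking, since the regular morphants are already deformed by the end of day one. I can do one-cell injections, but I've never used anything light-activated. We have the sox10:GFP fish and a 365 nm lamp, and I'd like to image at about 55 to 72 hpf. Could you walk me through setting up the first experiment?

Make the first run a pilot to find the dose and UV exposure, and start by checking the tube. A caged morpholino is injected alone, while a sense photo-morpholino masks your regular one until UV cleaves it. An antisense photo-morpholino is switched off by light, so it won't suit this experiment.

For the sense type, anneal it with your regular morpholino, starting near a 1.1:1 molar ratio with the photo strand in excess. Inject about 1 nl at the one-cell stage, delivering your usual effective dose. Work under amber light, including at the injection scope, and keep dishes in foil at 28.5°C.

Aim for 30 embryos in each of five groups: uninjected, uninjected with UV, injected and kept dark, injected and lit at 3 to 4 hpf, and injected and lit at 24 hpf. The dark group should look normal, and the early group should reproduce your usual morphants. Keep the dark group through to imaging, as masking can leak over several days. If it is deformed, lower the dose or add more masking strand. If the early group looks normal, increase the exposure.

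Lamps vary, so try 2, 5, 10 and 20 minutes at a fixed distance, in shallow E3 with the lid off. Wear UV eye protection and watch for warming. Take the shortest exposure that works.

Then compare activation at 24, 30 and 36 hpf. You may need about a day's lead before stacking begins, because the freed morpholino only stops new synthesis and existing protein must decay. Lighting at 48 hpf could leave a normal jaw even if your laminin matters. The exact lead is uncertain, and laminin already in the matrix is long-lived, so the earlier times are your best bet. Choose the latest that gives a clear defect without the early deformities.

For imaging, add 0.003% PTU at 24 hpf only if pigment gets in the way, as it can affect the jaw. Anaesthetise in tricaine, mount in 1% low-melt agarose with the jaw facing the objective, and take confocal stacks at 1 to 2 µm steps. Start at 72 hpf, when stacking is clearer, measuring cell number, elongation and orientation in the ceratohyal and Meckel's cartilage.

Record body length and oedema too, because delay can mimic poor stacking, and stain for your laminin at the start of stacking before trusting a normal jaw.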